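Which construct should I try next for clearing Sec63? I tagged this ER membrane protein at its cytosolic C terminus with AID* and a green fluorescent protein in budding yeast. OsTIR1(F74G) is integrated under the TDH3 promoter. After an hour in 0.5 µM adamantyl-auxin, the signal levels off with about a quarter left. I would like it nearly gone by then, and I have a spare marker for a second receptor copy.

Skip the second copy and replace TDH3 with ADH1. That moderate promoter already makes enough receptor, while TDH3 can leave more target behind and increase degradation without auxin. With ADH1, fairly abundant membrane proteins can drop about 90% in 30 minutes and over 95% in 60.

The penalty varies between targets and the evidence is limited, so run both strains together. Subtract untagged background and divide each reading by its time-zero value. Also compare untreated cells with a tagged, receptor-free strain. Keep the promoter that leaves least Sec63 with acceptable basal loss.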